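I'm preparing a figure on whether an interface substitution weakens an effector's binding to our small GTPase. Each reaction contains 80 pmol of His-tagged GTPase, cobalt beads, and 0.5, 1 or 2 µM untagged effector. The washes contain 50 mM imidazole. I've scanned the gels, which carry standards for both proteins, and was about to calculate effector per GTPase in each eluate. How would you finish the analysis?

I would compare the effector amounts directly, since your GTPase input is fixed. Effector binding might help the GTPase withstand those washes, in which case dividing by eluted GTPase would erase part of the mutant's defect.

Run GTPase alone, and both effectors without GTPase at every concentration. Subtract each effector's background in pmol, then take mutant over wild type at matching concentrations. Give GTPase recovery its own panel. Use it as a denominator only if independent repeats show that it stays at the GTPase-alone level regardless of effector dose or identity.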